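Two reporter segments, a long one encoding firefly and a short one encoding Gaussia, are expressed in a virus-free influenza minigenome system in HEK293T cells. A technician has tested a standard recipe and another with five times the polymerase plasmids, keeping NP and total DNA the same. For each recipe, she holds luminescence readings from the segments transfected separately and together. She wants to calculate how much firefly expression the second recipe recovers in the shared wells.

Let f and g be the fractions of their solo signals that firefly and Gaussia retain together. Their balance is R = f/g, so:

F together = R × g × F alone.

Extra polymerase without NP can shrink F alone, possibly because long templates need more NP, although this is unproven. Consequently, R can rise while F together falls.

She must therefore calculate recovery directly, dividing new F together by baseline F together, and require a value reproducibly above one. She should also test polymerase and NP raised proportionally, which is likelier to deliver that gain.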